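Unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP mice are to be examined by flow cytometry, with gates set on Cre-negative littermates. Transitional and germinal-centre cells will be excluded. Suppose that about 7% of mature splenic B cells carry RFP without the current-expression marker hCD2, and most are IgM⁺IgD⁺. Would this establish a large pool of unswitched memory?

Autofluorescence is the obvious concern, but the littermates control for it. The weaker link is equating one label with one identity, since stages left out of a marker's validation may share it and inflate the count. A fly driver named for GABA neurons likewise labels larval insulin-producing cells.

Here the overlooked stage is the developing B cell, which can trigger Cre and remain red as a mature naive cell. Memory could be greatly overstated, so the conclusion does not follow.

Development can explain most such labelling, and removing transitional cells leaves their descendants. Because laboratories' results differ, measure labelling in each mouse's transitional T2 cells. If it too approaches 7%, little remains for memory to explain. To claim unswitched memory, exclude marginal zone cells and require CD73, CD80 or PD-L2 on labelled IgM⁺ cells, acknowledging that marker-negative memory will be missed.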